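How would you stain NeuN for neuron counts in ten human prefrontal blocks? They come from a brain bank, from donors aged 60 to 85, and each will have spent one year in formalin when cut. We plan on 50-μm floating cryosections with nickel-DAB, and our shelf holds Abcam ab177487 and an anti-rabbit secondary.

Counting by antibody in preserved tissue raises the question of access, since chemically covered sites go uncounted. That is probably why your rabbit monoclonal can miss nearly every neuron after five or more years in formalin, when mouse monoclonal ab104224, at 1:5,000, can work up to twenty. Unequal fixation can also skew comparisons, pulling NeuN, Iba1 and Nissl down and GFAP up. Accounts differ among labs, so check this if you ever take on older blocks.

Those problems require longer or uneven storage. Yours is uniformly one year, at which either antibody works. Use your ab177487 at its usual dilution, after 20 minutes in pH 6.0 citrate in a boiling bath, develop all sections equally, and count as normal.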